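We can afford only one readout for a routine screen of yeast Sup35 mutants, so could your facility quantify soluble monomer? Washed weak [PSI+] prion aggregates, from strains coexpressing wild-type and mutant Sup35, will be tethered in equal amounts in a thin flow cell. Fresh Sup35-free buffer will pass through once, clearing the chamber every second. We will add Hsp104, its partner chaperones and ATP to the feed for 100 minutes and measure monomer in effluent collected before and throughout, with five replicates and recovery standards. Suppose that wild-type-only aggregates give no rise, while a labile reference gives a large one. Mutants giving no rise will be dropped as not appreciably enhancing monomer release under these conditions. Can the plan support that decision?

A flat monomer trace justifies dropping a mutant provided that appreciable release would have reached the effluent and been detected.

The first possible failure is recapture. In a closed tube, released Sup35 can rejoin fibril ends, so rapid release may produce no net rise. Here the buffer contains no Sup35, passes once and clears the chamber every second. Even with a generous association constant of a million per molar per second and ten nanomolar fibril ends, recapture would take about 100 seconds. Ends would need to approach micromolar concentration to compete with washout, which is implausible for a tethered layer of long polymers. Escape should therefore dominate.

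The second is dilution, since 100 minutes corresponds to 6,000 chamber volumes. However, the labile reference gives a large rise under the same flow, and the recovery standards account for losses. With equal loading and five replicates, release amounting to an appreciable fraction of the reference should be visible. Collecting throughout also captures early bursts and delayed release.

The third is inadequate chaperone activity. The continuous feed replenishes chaperones and ATP, and the reference shows that the system can liberate monomer from tethered material. The flat wild-type trace is therefore a usable baseline, rather than evidence of a dead assay.

The fourth is that a mutant might promote fragmentation, with pieces washing away before they yield monomer, or might act in cells by impairing fibril growth. Such a mutant could affect the prion yet score negative. It would still not have enhanced monomer release in this flow cell, which is all the proposed decision asserts. Pre-existing soluble protein is dealt with by washing and by the effluent collected before chaperone addition.

None of these risks overturns the stated inference. The plan can support dropping mutants that give no rise as not appreciably enhancing monomer release under these conditions, and the screen should go ahead with the single readout as proposed.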